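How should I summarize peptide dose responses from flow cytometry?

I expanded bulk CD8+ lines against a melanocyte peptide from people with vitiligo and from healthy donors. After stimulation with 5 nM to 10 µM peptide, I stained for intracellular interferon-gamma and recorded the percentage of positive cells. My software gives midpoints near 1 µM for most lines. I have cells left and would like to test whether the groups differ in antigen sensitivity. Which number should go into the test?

Use the lowest concentration that stays above background, after extending your dilutions to about 10 pM.

A bulk line contains many clones, and its midpoint, or EC50, follows the majority whether you count spots or stained cells. Model the response at concentration C as f × C/(C + K1) + (1 − f) × C/(C + K2). If a fraction f = 0.1 has midpoint K1 = 1 nM and the rest have K2 = 1 µM, that minority lowers EC50 only to 0.8 µM. Yet the dose giving 5% of maximum drops about fiftyfold. Your series would cut off that tail, and one sigmoid would smooth over what remained.

1. Use equally expanded lines, and verify that their frequencies of specific cells are similar.
2. Dilute in half-log steps from 10 µM to 10 nM, then tenfold to 10 pM. Go lower if pilot lines remain positive.
3. Run duplicates and several unstimulated controls. Acquire enough events to resolve a few percent of the maximal response.
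4. Decide beforehand that a positive dose must reach twice the unstimulated percentage, before subtraction. Also require positivity at the preceding doses and a minimum excess event count suited to your assay's noise.
5. Compare the lowest positive doses with a Mann–Whitney test, counting lines positive at the bottom as ties. Keep EC50 as a secondary result, and plot the unfitted points.
6. Check that backgrounds match and that tails remain after dividing each curve by its top response. This is essential because, with unit slope, twice the response gives roughly half the endpoint at identical avidity.
7. Repeat some lines. If possible, also titrate peptide–MHC tetramer, recording the lowest concentration that stains twice as many cells as a control tetramer.

The supporting evidence is thin, and some antigens may give no tail. If your scaled curves simply shift in parallel, EC50 describes the difference well.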